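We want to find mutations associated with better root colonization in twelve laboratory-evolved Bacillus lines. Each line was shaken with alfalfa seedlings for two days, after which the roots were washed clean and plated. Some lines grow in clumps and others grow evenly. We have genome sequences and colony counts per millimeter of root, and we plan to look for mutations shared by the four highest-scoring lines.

Let a root carry B cells per millimeter, of which a fraction r survives washing. With complete dispersal, the count is C = rB. For two lines,

log C₁ − log C₂ = log(B₁/B₂) + log(r₁/r₂).

Counts therefore track colonization only when retention is similar. Clumping lines can build thick biofilms that mostly shear off, and extra washing lowers r further. Your search could end up finding mutations for wash resistance.

Since C alone cannot separate r from B, more observations are needed. Limit washing to two slow dips, and photograph spare roots before and after to reveal losses. Then measure spread, to which detachable biomass can contribute. Place at least six colonized seedlings per line individually beside sterile seedlings in fresh medium, adding no bacteria. After 48 hours at 90 rpm, dip the new roots, disperse their bacteria and plate.

Rank mean log counts per millimeter for each assay. Where the rankings differ and shedding is heavy, choose your four mainly by spread. This does not estimate r, and recipient roots shed too. Support comes from one Bacillus lineage, so check your own images.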